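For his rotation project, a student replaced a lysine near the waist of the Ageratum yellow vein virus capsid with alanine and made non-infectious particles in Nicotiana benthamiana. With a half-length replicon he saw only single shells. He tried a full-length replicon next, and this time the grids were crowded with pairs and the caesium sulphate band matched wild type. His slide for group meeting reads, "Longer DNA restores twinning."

A wholly defective interface could give exactly this picture. Full-length DNA allows doubles, two separate isometric shells probably linked by DNA, and these band at the usual density. The slide needs evidence from the junctions. He should code the mutant and wild-type images and count as geminate (G) only pairs with a straight seam running edge to edge. Rounded pairs lacking it are doubles (D). He should then compare G/(G + D), noting singles and doubtful particles separately. If only wild type shows such seams, he has no evidence of rescue.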